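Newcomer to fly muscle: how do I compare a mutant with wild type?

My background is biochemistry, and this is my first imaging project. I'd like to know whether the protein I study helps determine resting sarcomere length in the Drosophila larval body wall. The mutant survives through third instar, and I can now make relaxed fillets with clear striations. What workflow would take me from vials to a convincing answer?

Best answer: The key is to compare the same muscle at the same fibre length. Third instars span a range of sizes, and larger ones have longer sarcomeres, so simply averaging each genotype mixes your protein's effect with growth.

At the vial, take animals that look alike in size. Don't use TM6B siblings or other Tubby larvae as controls, as that marker shortens sarcomeres and their filaments. At the dish, apply the same tension every time, because pulling inflates both of your measurements. At the microscope, stick with an identified muscle such as VL3, noting its sarcomere length and the distance between its attachments.

Start with a small practice set and plot those two quantities within each genotype. Experience elsewhere is mixed and the link is only correlational, so this plot tells you whether it applies. Your approximate bias is the slope times the difference in mean fibre length.

Now write down which fibre lengths you will accept, before gathering the main data. People have used 400–500 µm for third-instar ventral-longitudinal muscles. That is a convenience, so slide it to suit your overlap and work it out afresh for other muscles or stages. Prepare surplus fillets. If the groups hardly overlap, go back for better-matched larvae instead of extrapolating.

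For analysis, reduce accepted fibres to one average per animal, compare genotypes and say how many were rejected. See that accepted lengths are balanced, then run `sarcomere_length ~ genotype + fibre_length + batch` on those averages and test a genotype-by-length interaction. If the difference disappears, size may explain it. However, a mutation that itself alters fibre length can be hidden this way, so in that case present both analyses alongside body mass.

A surviving difference could still be indirect. Silencing a muscle or knocking down α-actinin lengthens sarcomeres, so measure crawling. Label myosin to see whether A-bands change as well as I-bands. Counting sarcomeres adds no independent support, since fibre length and spacing already determine the count.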